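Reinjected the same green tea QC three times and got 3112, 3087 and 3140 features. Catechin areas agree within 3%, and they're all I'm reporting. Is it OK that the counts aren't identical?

Yes, that's fine. Your counts span less than 2%, which is very good repeatability. They rarely match exactly, because weak signals near the detection threshold get picked in one injection and missed in the next.

Catechin areas agreeing within 3% is the check that matters for what you're reporting, so carry on with your samples and keep injecting the QC every ten or so runs to catch any drift.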